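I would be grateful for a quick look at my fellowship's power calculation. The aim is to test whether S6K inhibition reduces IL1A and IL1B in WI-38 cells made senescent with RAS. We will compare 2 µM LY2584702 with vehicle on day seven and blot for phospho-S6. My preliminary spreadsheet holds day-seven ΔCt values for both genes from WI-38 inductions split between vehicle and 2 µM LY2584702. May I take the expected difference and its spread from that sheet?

The standard approach is to reuse a preliminary effect, and its weakness is that the effect may not transfer. Estimates from S6K knockdown or mTOR inhibition overstate what LY2584702 does to these cytokines, even with phospho-S6 suppressed. Your sheet already measures this compound, dose and endpoint in your cells, so go ahead.

Divide the standard deviation of the paired differences by their mean, square the result, multiply by 9.5 and add three. That gives the pairs needed for 80% power at two-sided α = 0.025. Budget for the more demanding gene, allowing for ordinary sampling error.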